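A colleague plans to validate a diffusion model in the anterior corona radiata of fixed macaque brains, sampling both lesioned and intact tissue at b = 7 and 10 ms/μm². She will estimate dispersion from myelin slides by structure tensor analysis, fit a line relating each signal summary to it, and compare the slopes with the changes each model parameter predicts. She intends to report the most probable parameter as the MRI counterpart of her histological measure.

The main revision needed is to the regression. As written, it will confidently favour a loss of intra-axonal signal to the extra-axonal compartment. Myelin dispersion does not vary in isolation in this tissue: it increases where myelin is sparser and follows dispersion in the Nissl stain. Her slopes would mix these associations together. That matters because a fraction change closely resembles true dispersion, apart from a modest shift in spherical mean.

She should add a registered Nissl series and extract density and dispersion from each stain. The spherical mean and anisotropy at each b-value should then be modelled with all four predictors simultaneously. The myelin dispersion coefficients from that model do point to fibre orientation dispersion in such material. The Nissl dispersion coefficients are no substitute, as they continue to indicate the fraction change.

Probability alone is also insufficient, since it only ranks the candidates offered. She should show the observed and predicted patterns together and leave any poor match unassigned. I recommend proceeding once the second stain, the joint model and that figure are in the plan.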